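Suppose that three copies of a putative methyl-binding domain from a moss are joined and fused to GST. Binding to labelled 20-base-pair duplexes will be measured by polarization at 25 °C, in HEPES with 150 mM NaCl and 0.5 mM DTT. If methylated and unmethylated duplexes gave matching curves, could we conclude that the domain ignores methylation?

The claim concerns one domain, but the measurement uses a chain of them. Repeating a binding unit also repeats its incidental charge contacts, which together may hold almost any partner. Here the phosphate backbone could retain both duplexes equally, and a real methyl reader would be dismissed.

For the moss protein this is only a suspicion. However, a GST fusion of three MBD1 domains can show essentially no preference at 150 mM NaCl without competitor DNA, yet distinguish fully methylated from hemimethylated DNA at 400 mM with 1.5 µM protein. Salt probably screens the nonspecific attraction. Results vary between laboratories, so test this before concluding anything.

Titrate the fusion against both duplexes at 150, 250, 300 and 400 mM NaCl. Continue to several micromolar protein, because salt weakens binding, and see whether the fitted dissociation constants move apart.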